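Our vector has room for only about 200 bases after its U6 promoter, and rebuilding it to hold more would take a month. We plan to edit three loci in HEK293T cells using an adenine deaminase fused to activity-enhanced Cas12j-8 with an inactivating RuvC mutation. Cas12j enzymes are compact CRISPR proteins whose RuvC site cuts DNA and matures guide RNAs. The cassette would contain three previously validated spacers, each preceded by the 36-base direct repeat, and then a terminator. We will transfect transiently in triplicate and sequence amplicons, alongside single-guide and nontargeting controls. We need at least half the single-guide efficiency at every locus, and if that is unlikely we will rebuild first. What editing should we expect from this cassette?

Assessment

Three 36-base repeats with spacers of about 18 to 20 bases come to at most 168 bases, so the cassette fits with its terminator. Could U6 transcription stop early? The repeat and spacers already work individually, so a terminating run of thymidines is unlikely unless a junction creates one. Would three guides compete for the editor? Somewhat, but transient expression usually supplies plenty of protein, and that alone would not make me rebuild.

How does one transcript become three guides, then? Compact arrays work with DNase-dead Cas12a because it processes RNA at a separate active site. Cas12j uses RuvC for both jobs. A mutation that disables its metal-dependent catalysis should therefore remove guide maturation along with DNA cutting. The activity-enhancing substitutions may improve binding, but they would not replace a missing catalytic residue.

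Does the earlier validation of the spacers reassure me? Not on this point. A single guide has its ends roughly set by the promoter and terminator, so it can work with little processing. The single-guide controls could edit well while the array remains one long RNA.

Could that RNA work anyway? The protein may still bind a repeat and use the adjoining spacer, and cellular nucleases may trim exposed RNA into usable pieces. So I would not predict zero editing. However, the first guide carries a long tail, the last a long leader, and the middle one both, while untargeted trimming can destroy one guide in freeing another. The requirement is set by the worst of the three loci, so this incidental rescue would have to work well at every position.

Does it? Nothing in the cassette's layout can tell me, and on mechanism alone I would be doubtful. What has been observed experimentally is more encouraging. With activity-enhanced, RuvC-dead Cas12j-8 in transient HEK293T transfections, three guides separated only by repeats tend to perform about as well as each does alone. The route by which they become usable has not been established. This also rests on few examples, so I would not extend it to longer arrays or low-copy delivery.

The costs favor trying it too. The cassette already fits, and the planned triplicates with single-guide controls will measure exactly the ratio that matters, whereas rebuilding spends a month before anything is learned.

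I expect editing near the single-guide level at each of the three loci, and I would proceed without rebuilding. My confidence is moderate. I would check the junctions for thymidine runs before ordering the insert, and judge each locus separately against its control, considering processing elements only if one actually falls below half.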